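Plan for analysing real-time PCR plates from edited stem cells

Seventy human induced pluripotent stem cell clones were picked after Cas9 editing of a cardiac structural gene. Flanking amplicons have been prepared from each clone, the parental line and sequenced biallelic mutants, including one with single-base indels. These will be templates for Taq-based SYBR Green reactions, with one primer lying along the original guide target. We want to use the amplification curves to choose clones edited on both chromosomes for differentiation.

Alleles with small indels can prime from a wild-type oligonucleotide in standard Taq chemistry containing 1.5 mM MgCl₂. A rising curve therefore cannot, without calibration, disqualify a clone.

Before reading unknowns, we will challenge parental and mutant templates with both higher temperature and reduced magnesium. Reports conflict on whether temperature alone is adequate, so these local checks will decide.

The temperature series will use ordinary master mix and include Tm +4 °C. Separation at 16–30 cycles can be sufficient, but we will not assume it lasts longer.

The magnesium series will start from magnesium-free buffer and cover 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM, with 200 µM dNTPs, equal template and annealing near or above the Tm. Around 0.8–1.0 mM, mutants can stay negative through 40–45 cycles, although slightly less magnesium may stop everything.

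We will adopt settings giving three positive parental replicates and no mutant product, then measure sensitivity with spiked templates, aiming for about 1% parental DNA. Every clone will receive standard and selective reactions. Those with a flanking amplicon but no selective signal will go to sequencing, because in-frame edits may retain function.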